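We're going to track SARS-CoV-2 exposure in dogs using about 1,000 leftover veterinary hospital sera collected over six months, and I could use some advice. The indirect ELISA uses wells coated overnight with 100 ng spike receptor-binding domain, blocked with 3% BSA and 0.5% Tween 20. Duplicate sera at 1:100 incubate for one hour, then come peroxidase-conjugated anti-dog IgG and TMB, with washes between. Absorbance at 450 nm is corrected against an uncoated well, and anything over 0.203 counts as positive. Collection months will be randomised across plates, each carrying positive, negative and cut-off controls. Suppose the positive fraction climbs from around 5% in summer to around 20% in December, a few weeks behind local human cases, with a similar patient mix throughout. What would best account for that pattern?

A rise from 5% to 20% is large. With roughly 170 sera per month, it represents about 8 positives becoming about 33. Randomising months across plates makes assay drift an unlikely cause, and the stable patient mix argues against a change in sampling.

One alternative is a seasonal rise in antibodies to canine coronaviruses, particularly the respiratory betacoronavirus. However, cross-reactivity chiefly involves conserved nucleocapsid and S2 regions, whereas the receptor-binding domain is highly divergent. Cross-reaction would have to turn an additional 15% of all dogs positive while also following the human curve, which is unlikely with this antigen.

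Storage is another possibility, since summer sera will be older at testing. IgG is stable for months when frozen, so ordinary storage should not remove three quarters of the positives. Nonspecific binding could contribute a steady background, especially if the correction well contains no serum, but it has no evident reason to quadruple by December. It could nevertheless account for a good part of the summer 5%.

The pattern is best explained by real, increasing SARS-CoV-2 exposure in dogs, most probably through infection from people in their households. A lag of a few weeks fits transmission followed by IgG development, and persistent antibody allows positives to accumulate. The percentages should be reported as apparent seroprevalence, with pre-pandemic sera to check the 0.203 cut-off and neutralisation testing of a subset for confirmation. The pattern does not demonstrate spread between dogs or from dogs to people.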